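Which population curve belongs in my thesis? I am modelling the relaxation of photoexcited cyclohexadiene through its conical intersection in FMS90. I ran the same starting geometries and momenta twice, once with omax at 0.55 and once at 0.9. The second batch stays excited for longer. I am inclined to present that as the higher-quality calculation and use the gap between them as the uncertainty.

These curves arise as population flows into spawned functions, each of which must clear two hurdles. Its overlap with its parent must be above omax at birth, and its overlap with existing functions must be below omax once back-propagated. Choosing 0.9 eases the second hurdle but makes the first severe, so your longer-lived state probably reflects missing spawns. Very small values, around 0.1, can hinder transfer through the second hurdle. Present the 0.55 curve after checking it against 0.4 and 0.6, and don't count the gap to 0.9 as uncertainty.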